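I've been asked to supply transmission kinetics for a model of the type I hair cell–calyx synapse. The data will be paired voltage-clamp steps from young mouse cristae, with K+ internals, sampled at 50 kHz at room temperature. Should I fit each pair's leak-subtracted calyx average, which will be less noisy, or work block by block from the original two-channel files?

Fitting the output alone assumes that the input travelled through the synapse. But a nearby electrode can drive the receiver directly, and the fitted kinetics may then just describe the receiver.

After hair cell seal loss, depolarizing commands probably push pipette K+ onto the calyx. The current is graded and time-locked, with fast and slow components that I'd wrongly enter as coupling and cleft accumulation.

I'll take the original files. For each block, I need membrane capacitance and voltage-gated currents in the unsubtracted hair cell trace, so I'll request ±10 mV steps around −100 mV alongside the large ones. I'll request a +10 mV calyx step too: a time constant within about 10% of the evoked one suggests artifact, as do equal evoked jumps on and off. Only sweeps with an intact hair cell get averaged and fitted.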